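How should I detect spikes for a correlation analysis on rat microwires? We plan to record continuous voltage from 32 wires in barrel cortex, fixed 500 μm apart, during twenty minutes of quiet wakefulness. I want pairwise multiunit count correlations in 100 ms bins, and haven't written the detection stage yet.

People will warn you about recording one neuron on two wires, but 500 μm makes that unlikely. Background voltage can extend much farther, though. When a fluctuation spans several counters, it nudges them all toward their trigger levels at once, so their tallies covary even if the sources are independent.

Monkey Utah arrays can suffer this at 400 μm despite median referencing and respectable spike shapes. I would suspect it on your wires too, where it would make the cortex seem more coordinated than it is.

Test with a quick ordinary detection. At 10 spikes/s, about 1% of crossings should land within ±0.5 ms of a given partner's. If many pairs clearly exceed chance, put spatial whitening before your threshold. Run ZCA on the high-passed, median-subtracted traces to find events above 3σ. Cut those times from the covariance calculation, recompute the matrix, and apply it to the intact traces. Try −6σ, adjusting it for your wires by inspecting waveforms, and verify that the excess falls without much loss of firing rate.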